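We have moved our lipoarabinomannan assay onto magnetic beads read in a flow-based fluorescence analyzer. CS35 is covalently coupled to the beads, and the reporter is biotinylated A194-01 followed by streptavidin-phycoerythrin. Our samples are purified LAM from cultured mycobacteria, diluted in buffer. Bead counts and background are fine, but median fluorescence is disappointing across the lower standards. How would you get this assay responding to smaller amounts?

Most people would first load more antibody onto the beads or raise the detector gain, while carefully keeping the LAM native. Neither adjustment exposes a covered epitope. Many arabinan ends carry succinate or other esters that probably obstruct these antibodies, so I would strip the esters with dilute alkali. In a plate sandwich, expect saturation with roughly eight to ten times less LAM. Beads rely on the same recognition, although you will need to measure the size of their benefit yourself.

1. Set aside half your stock as a control. Bring the rest to 0.25 N NaOH by adding one volume of 0.5 N.
2. Hold it at 37 °C, testing 30 and 60 minutes alongside the customary 120. Use the briefest exposure that gives the maximum shift.
3. Stop with equimolar acid and desalt. Take the control through the same process using preneutralized base, and normalize both by measured carbohydrate.
4. Block the beads with 1% BSA. Prepare twofold PBS series from about 12.5 ng/mL, with three or four additional low standards for treated antigen. Adjust until each curve flattens at both ends.
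5. Capture for 90 minutes at room temperature, wash, and add detector, initially at 250 ng/mL, followed by your usual streptavidin-phycoerythrin.
6. Divide the control's fitted EC50 by the treated EC50. Establish each detection limit independently at three standard deviations above the mean blank, since earlier saturation does not guarantee an equal improvement there.
7. If the curves overlap, verify recovery and, given enough sample, confirm by proton NMR that succinate signals around 2.4–2.6 ppm are gone.

Do not check the treated antigen by adsorbing it to polystyrene. Alkali also removes the anchor's fatty acids, which passive coating appears to need and your antibody-coated beads do not. Revalidate before trying biological fluids, and omit the treatment for any reagent that recognizes lipid or an esterified epitope.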